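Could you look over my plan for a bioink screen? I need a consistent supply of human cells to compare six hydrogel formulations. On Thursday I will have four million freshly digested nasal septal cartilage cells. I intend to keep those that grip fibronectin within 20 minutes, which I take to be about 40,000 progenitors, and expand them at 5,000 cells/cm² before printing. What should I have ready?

Have eight T75 flasks ready, because you may collect over fifty times your estimate. Many septal cells bind fibronectin without being progenitors.

1. Budget on 55% attaching, with a range of 35–70%. That means about 2.2 million cells and 440 cm², rising to 2.8 million and 560 cm².
2. Reserve some digest before plating, and reduce those numbers accordingly. Save everything that rinses off, too.
3. Obtain your actual yield from input minus rinsed-off cells. Verify it by microscopy, as pipetting losses exaggerate it.
4. Before the full screen, put passage-matched bound, unbound and unsorted cells into one gel for 21 days, then assay glycosaminoglycan and stain the matrix. Growth and routine stem cell markers are unlikely to separate them.
5. Include collagen I and II measurements and three-lineage differentiation, since collagen expression and the unbound cells' potency are unsettled.

Use unsorted cells for the screen unless this pilot favours selection, which has no demonstrated matrix advantage. The supporting data are limited and vary among laboratories, so try several donors before committing.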